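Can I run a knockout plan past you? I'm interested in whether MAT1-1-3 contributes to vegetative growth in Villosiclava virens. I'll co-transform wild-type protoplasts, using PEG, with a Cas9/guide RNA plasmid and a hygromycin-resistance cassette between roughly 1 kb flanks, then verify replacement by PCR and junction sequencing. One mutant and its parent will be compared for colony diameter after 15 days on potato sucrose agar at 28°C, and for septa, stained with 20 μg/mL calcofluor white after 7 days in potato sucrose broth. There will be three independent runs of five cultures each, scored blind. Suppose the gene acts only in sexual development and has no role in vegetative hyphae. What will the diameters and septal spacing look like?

If MAT1-1-3 does nothing in vegetative hyphae, removing it gives them no reason to extend or septate differently, so any difference would have to come from making the mutant.

The concern worth weighing is that your one clone could carry something extra, such as an off-target cut, an ectopic plasmid insertion or a change acquired during protoplast regeneration. Junction sequencing would not see these, and all three runs would reproduce their effects because they use the same clone. To change your result, though, the lesion must hit something that measurably affects growth or septation. With a guide that is unique in a compact fungal genome, off-target cutting should be uncommon, and most incidental changes would be silent in these assays. Temporary stress from PEG and regeneration should disappear during purification and subculture. An abnormal clone is possible, but it is the minority outcome.

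The cassette could also impose a burden or disturb neighbouring genes. Hygromycin resistance usually costs little on drug-free medium, however, and the immediate neighbours include other mating-type genes. It would take substantial disruption of a nearby growth gene to shift colony diameter, and nothing in a clean replacement with these flanks points to that. Just grow both strains without hygromycin, from inocula of the same age.

I expect the mutant and parent to have essentially the same colony diameters at 15 days and overlapping distributions of septal spacing at 7 days, with normal calcofluor-stained cross walls. That would support the gene being dispensable for vegetative growth under these conditions, and your plan is a reasonable way to show it. Keep any additional verified transformants, because if a difference does appear, you would need a second independent mutant or complementation before attributing it to MAT1-1-3.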